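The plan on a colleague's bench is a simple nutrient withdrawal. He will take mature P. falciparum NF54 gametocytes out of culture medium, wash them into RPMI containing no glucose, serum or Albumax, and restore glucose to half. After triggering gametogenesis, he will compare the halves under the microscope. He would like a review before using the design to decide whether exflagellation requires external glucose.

The change that matters most is to retain 0.1% human serum throughout. In medium lacking both serum and Albumax, NF54 exflagellation swings widely between experiments even when glucose is plentiful. His positive control would be undependable, and on a poor day he would have nothing to compare the deprived cells with.

Returning to the usual 10% would not help. Serum contains about 5 mM glucose, so that supplement delivers roughly 500 µM, and exflagellation is full without any addition. The response reaches half its maximum near 100 µM and its ceiling near 300 µM. At 0.1%, serum contributes only around 5 µM, and exflagellation is maximal with added glucose and absent without it.

The revised procedure is as follows.

1. Add 10 µL human serum per 10 mL of Albumax-free, glucose-free RPMI, making enough for washing and activation.
2. Divide the medium, and add 2 g/L glucose (11.1 mM) to one portion only.
3. Reserve a sample of the same culture to process with glucose and 10% serum. This shows what full exflagellation looks like that day.
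4. Wash each sample three times in its own warm medium.
5. Activate in that medium at room temperature with xanthurenic acid, routinely 100 µM.
6. Count exflagellation centres at 20 minutes. Rounded cells do not qualify, because males lacking glucose round up before they stall.

Should he change strain, species or serum pool, or include Albumax, he should begin at 0.1% and verify that the glucose arm equals the reference and the deprived arm has no centres. A failure of either calls for a serum titration from 10% to zero, with and without glucose, in at least three independent cultures, to find a level satisfying both. Long incubations or mosquito feeds at 0.1% first need a viability or fertility comparison with his usual medium.

He should keep 10% for everyday culture checks and run this experiment at 0.1%.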